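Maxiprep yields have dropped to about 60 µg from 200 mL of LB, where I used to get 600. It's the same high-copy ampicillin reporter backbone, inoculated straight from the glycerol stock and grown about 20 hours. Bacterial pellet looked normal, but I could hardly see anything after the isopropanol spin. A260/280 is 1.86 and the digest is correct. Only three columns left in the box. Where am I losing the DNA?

Most likely the DNA was never in the culture. Secreted beta-lactamase destroys ampicillin within hours, so a 20-hour growth straight from glycerol lets plasmid-free cells take over while still giving a normal pellet. Losing the isopropanol pellet is the next possibility, and you can tell them apart without using a maxi column.

1. Fix the culture first. Streak onto a fresh selective plate and grow a single colony for about eight hours in 3 to 5 mL of LB with 100 µg/mL carbenicillin, or fresh ampicillin. Spin down the starter and resuspend in fresh medium to remove the beta-lactamase, then dilute 1:1,000 into 200 mL in a 1 L flask. Harvest at 12 to 16 hours.

2. Miniprep 2 mL before committing a column, and freeze the main pellet meanwhile. Your old yield corresponds to about 6 µg from that volume, and your current one to 0.6 µg. Include a culture grown the old way: if only that one is poor, you have your answer. If both are good, suspect the maxiprep.

3. Protect the precipitation. Add 0.7 volumes of room-temperature isopropanol, mix thoroughly, and spin at 15,000 g or more for 30 minutes at 4 °C. Mark the tube, because the pellet is glassy and slips off easily, including during the ethanol wash. Keep both supernatants so you can spin them again.

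4. Check lysis and the column. Warm the lysis buffer if its SDS has precipitated, and replace it if it has been left loosely capped. Save samples of cleared lysate, flow-through, wash and eluate, then precipitate them and run a gel. Little plasmid in the lysate means poor lysis, while plasmid in the flow-through or wash suggests overloading or a buffer problem.

If several colonies all miniprep poorly, retransform your verified DNA into fresh DH5α or your usual cloning strain, and make a new glycerol stock from a young culture.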